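An antibody added to mark von Willebrand factor leaving endothelial cells pins that protein at its exit sites. With an actin-disrupting drug also present, secretory granules fuse with one another far more often, probably because trapped cargo stalls membrane retrieval. The drug gets the credit, although alone it does little.

My other reading concerns flies. A genetic line used to light up neurons can apparently shorten their branches, possibly through toxicity, though the evidence is thin. More brains from that line just repeat the error. In both cases, the means of seeing helps to create what is seen.

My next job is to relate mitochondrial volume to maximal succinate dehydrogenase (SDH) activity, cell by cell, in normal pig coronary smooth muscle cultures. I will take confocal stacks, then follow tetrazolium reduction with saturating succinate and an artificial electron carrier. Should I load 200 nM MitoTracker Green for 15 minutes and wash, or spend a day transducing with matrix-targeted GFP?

Either way, I would be marking a living structure and then calling its performance normal. My label stands where the antibody and the fly line stand, and the SDH rate where fusion and branch length do. Consistent cells would reassure me no more than consistent brains. If the label suppresses activity, I will assign too little capacity to each unit of mitochondria.

That is only a shared pattern, and it cannot choose between labels. The deciding knowledge comes from human airway smooth muscle, where this very dye loading lowers maximal SDH activity despite washing and the carrier, possibly through thiol binding. Matrix-targeted GFP has no detectable effect there.

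For pig cells, that justifies suspecting the dye and testing GFP. I will transduce for 24 hours and compare 20–30 labelled, imaged cells with as many unlabelled sisters, whose rates should match. I will then use GFP throughout, since it gives larger volume densities than MitoTracker Red.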